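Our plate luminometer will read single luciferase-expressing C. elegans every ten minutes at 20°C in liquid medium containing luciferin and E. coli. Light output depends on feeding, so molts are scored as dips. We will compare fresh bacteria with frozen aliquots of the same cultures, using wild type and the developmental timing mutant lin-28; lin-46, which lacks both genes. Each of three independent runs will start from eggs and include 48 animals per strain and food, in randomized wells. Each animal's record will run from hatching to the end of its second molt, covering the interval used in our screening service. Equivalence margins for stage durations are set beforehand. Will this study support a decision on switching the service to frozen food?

Freezing can rupture bacteria and lower their food value, and since light depends on feeding, the frozen wells might simply be dimmer. Would that distort our timings? During a molt the animal stops pumping and its mouth is sealed, so luciferin uptake falls whatever the food. A change in overall brightness rescales the trace without moving the edges of the dips. If poorer food actually slows growth, the dips will arrive later, which is exactly what we want to detect.

The mutant deserves a look, because loss of lin-28 alone skips second-stage cell fates and ends molting early, which could complicate matching stages between strains. However, loss of lin-46 suppresses those precocious defects, and the double mutant develops largely normally. We also need only the first two molts, and each strain is compared with itself across foods, so a difference in baseline pace would not masquerade as a food effect.

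Stopping at the second molt could hide a nutritional shortfall that emerges later, when larger larvae eat much more. That would matter if we were making claims about adulthood or fertility. Our service ends where the recording ends, though, and starting from eggs exposes the animals to the test food from their first meal. We therefore cover the whole period on which the decision rests.

As for precision, these stages last many hours at 20°C, so ten-minute sampling adds only a few minutes of rounding error per boundary, which shrinks further across 48 animals. The 144 animals per strain and food come from three runs, but each run contains both foods from the same cultures in randomized wells. Shared batch effects largely cancel, position effects are scattered, and the preset margins prevent us from mistaking a noisy result for equivalence.

We can be fairly confident that this study will support the decision, whichever way it falls. It tests the relevant change over the interval the service uses, and we should go ahead as planned.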